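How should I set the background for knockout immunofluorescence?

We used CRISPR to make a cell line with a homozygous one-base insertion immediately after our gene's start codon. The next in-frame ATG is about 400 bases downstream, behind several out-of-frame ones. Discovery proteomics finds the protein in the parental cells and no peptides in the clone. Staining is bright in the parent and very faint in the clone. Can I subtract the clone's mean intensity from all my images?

Best answer: Not yet, because that faint signal may be protein. Transcripts like yours can escape nonsense-mediated decay and be translated, probably from a downstream in-frame ATG, even with out-of-frame ones in the way. Discovery proteomics can miss amounts that an antibody detects. Your blank could hold up to roughly a tenth of the normal level, which you would then subtract from every sample. That figure rests on one large protein, so yours could leak more or not at all.

The deciding control is an independent null. Delete the gene, check the locus for rearrangements, and confirm by qRT-PCR that the transcript is gone. Stain parent, clone and null together. Take overexposed images to look for signal in the expected compartment, and unsaturated ones for measurement.

The residual fraction is (M − N)/(W − N), using the mean intensities of mutant, null and wild type. If clone and null are indistinguishable across replicates, your subtraction is justified. Until then, subtract only a no-primary control and report the remainder as possible residual protein.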